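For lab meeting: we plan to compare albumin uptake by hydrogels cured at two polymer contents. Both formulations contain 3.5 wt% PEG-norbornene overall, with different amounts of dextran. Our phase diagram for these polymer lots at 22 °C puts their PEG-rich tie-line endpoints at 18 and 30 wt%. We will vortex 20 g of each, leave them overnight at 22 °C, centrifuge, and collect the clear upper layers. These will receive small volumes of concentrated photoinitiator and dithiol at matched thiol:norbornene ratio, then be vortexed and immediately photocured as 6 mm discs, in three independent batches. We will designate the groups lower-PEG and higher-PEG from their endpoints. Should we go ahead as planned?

The identical overall PEG content does not undermine the comparison, because each upper layer takes the composition of its tie-line endpoint. More dextran draws more water into the lower phase and concentrates the PEG above it. Your diagram applies to these lots at this temperature, and the dextran-rich phase is the denser one, so you will be collecting the intended layers.

Yield should be sufficient. Each 20 g mixture contains 0.7 g of PEG-norbornene, giving at most about 3.9 g of the 18 wt% phase or 2.3 g of the 30 wt% phase. A 6 mm disc takes only tens of microliters, leaving room for incomplete partitioning and for staying clear of the interface.

Dextran carryover could affect albumin uptake if one group contained more droplets that templated pores. However, overnight separation, centrifugation and collection of clear layers address entrained droplets, and dissolved dextran should be scarce at both of these high PEG concentrations. Adding the reagents shifts the compositions slightly, but small volumes cannot close a gap of 12 percentage points. There is also little dextran left to separate out, and vortexing followed by immediate curing gives it little time to coarsen.

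The higher-PEG gels will contain more dithiol and form a denser network with different swelling. At matched thiol:norbornene ratio, those are consequences of the polymer content you set out to vary. Three independent batches will capture variation in preparation.

There is little risk that the groups will be misassigned or that the separation will materially confound the comparison. Go ahead as planned, using the lower-PEG and higher-PEG designations.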